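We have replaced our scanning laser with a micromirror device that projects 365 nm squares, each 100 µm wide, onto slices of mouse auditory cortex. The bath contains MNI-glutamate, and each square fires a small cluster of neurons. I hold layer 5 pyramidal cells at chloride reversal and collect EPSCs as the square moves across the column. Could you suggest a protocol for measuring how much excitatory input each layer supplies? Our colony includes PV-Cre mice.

Silence parvalbumin (PV) interneurons briefly around every UV square, and use those trials to estimate connectivity. Like a laser spot, a projected square releases glutamate onto every cell type. PV cells fire first and apparently prevent some excitatory neighbors from firing. Voltage clamp cannot recover those missing spikes, and the loss differs among layers. GABA-A blockers cause epileptiform activity, while GABA-B blockers leave this fast inhibition intact.

1. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead. Confirm coverage of the projected field, since expression spreads only 0.5–1 mm.
2. Use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Record near −60 mV with cesium gluconate.
3. Calibrate the UV exposure to give prompt spikes, then present squares pseudorandomly, one every 5 seconds.
4. Add full-field 593 nm light through a dichroic that reflects yellow and passes UV. Run it from 7 ms before until 60 ms after each exposure, bright enough to abolish evoked spikes in labeled PV cells recorded cell-attached.
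5. Map every neuron with and without yellow light.
6. Sum EPSCs beginning at 3–25 ms, excluding earlier direct responses, and subtract spontaneous rate × mean amplitude × 22 ms. If your projector needs longer exposures than a laser, recheck this window and adjust the subtraction to match.
7. Report the silenced map and each layer's silenced-to-control ratio. Any spike counts used for normalization need matching illumination.

Near −5 mV, check that silencing reduces IPSCs beginning at 2–10 ms and largely spares later ones. The EPSC rate should settle within roughly 10 ms, as a lingering rise suggests polysynaptic recruitment.

The evidence is limited and the mechanism inferred, so let your own ratios establish the effect in auditory cortex. Incomplete expression, other interneurons and cut axons leave even the silenced map a lower bound.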